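A polymer physicist would naturally trust a viscosity that reproduces a film's flattening. But I read that films slide on nonstick coatings, and that a fit which forbids sliding explains the extra speed with a viscosity several times too low.

Appetite researchers meet something similar. Scoring satiety as waiting time per gram presumes that nothing remains from previous meals, so a small meal gets credit for the leftovers. Both calculations settle an unknown in advance and pass the mistake to the answer.

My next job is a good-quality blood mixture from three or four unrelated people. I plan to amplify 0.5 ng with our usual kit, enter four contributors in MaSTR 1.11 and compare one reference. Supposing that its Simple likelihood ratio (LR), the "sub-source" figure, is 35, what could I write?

My "four" is their zero sliding and empty gut, and my fitted genotypes must absorb any mistake. If there are three donors, the leftover component probably helps an outsider match one position here and another there. Limited evidence on MaSTR says to expect outsiders' Simple LRs above 1 in that event, so I could be including the wrong person.

I'll write up the Overall LR instead. Despite being called "sub-sub-source", it answers whether this person contributed at all, averaging complete-profile LRs over positions, and outsiders stay below or near 1 when overcounted. I'll run both three and four, since undercounting can exclude real minor donors, and state whether the conclusion changes.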